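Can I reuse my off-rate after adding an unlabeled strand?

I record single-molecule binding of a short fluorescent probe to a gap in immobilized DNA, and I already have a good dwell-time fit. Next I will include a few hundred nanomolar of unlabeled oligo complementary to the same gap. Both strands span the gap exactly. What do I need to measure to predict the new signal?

Measure the dwell again. At 100–600 nM, a complementary strand can markedly shorten probe binding even without a toehold, so assuming it merely fills vacant gaps can overpredict your signal.

Run separate concentration series for matched and single-mismatch strands, including zero. At each point, fit dwell time and count event frequency, since localizations scale with their product. Expect both to drop, with much weaker suppression from the mismatch. Use faster frames to catch brief events.

Not every lab finds this, so check your curves, and keep the old off-rate if dwells remain unchanged.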